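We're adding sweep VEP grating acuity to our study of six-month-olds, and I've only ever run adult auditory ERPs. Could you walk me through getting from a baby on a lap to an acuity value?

You show a reversing grating that gets progressively finer, track the response at the reversal frequency, and extrapolate to the spatial frequency where it vanishes. The analysis resembles an auditory steady-state response more than an ERP.

Book a time when the baby is fed and rested, and seat them on the parent's lap in a dim room, a measured metre from a gamma-corrected screen. Record Oz, O1 and O2 against Cz, adding PO7 and PO8 if convenient. Test binocularly unless you need each eye. Have a helper dangle a small toy at the screen centre and pause whenever the baby looks away.

Start with a sine grating at 80% contrast and constant mean luminance of about 50 to 100 cd/m², reversing 12 times per second. Sweep linearly from about 1 to 20 cycles per degree in ten one-second steps, checking that the finest grating has at least four pixels per cycle. Aim for five to ten good sweeps, usually about ten minutes with breaks.

Discard steps with movement or lost fixation, average the complex Fourier coefficients across sweeps at each step, and take the amplitude at 12 Hz. Papers call this the second harmonic of a 6 Hz stimulus. Estimate noise from the neighbouring frequencies.

Plot amplitude against linear spatial frequency, fit a line to the final descending limb above the noise, and extrapolate to zero microvolts. That intercept is your acuity. Require a peak signal-to-noise ratio of at least 3 and phase that is steady or gradually lagging, and fix your channel selection rule beforehand. Expect roughly 10 to 20 cycles per degree, higher than preferential looking gives. If responses persist at the finest step, extend the range.

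For babies who won't watch for ten seconds, use shorter overlapping sweeps, with Teller cards as a separately analysed fallback. Pilot on an adult first with a finer range: blurring with plus lenses should lower the estimate.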